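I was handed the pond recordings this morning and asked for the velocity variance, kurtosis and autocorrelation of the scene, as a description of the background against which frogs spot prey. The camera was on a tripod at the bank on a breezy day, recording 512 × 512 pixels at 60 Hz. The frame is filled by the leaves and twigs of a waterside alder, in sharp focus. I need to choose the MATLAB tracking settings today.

A breezy pond makes me wonder whether I need the settings for water. When an image contains only ripples, Kanade-Lucas-Tomasi tracking can make big false jumps, probably because the patches look alike and keep deforming. For that footage I would start with a 129-pixel window, one pyramid level and an 8-pixel forward-backward allowance.

But what fills these frames is alder foliage. Leaf tips and twig junctions are distinct, solid features that keep their identity between frames. There are no ripples to confuse. A huge window would blend separately moving leaves and take longer, a single level could lose quick swings, and a loose error limit would admit poor tracks for no gain. The ordinary settings are the right ones.

1. I will keep the default window and levels, with a strict check:

```matlab
tracker = vision.PointTracker('BlockSize', [31 31], ...
    'NumPyramidLevels', 3, 'MaxBidirectionalError', 0.25);
```

2. I will locate minimum-eigenvalue features at the centre of each interval and follow them for 32 frames forward, then reinitialise at the centre and go 32 frames backward. Using many seed frames should supply enough tracks that stay valid throughout.

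3. Before the full run, I will play a short section with the points drawn on it to confirm that they stay attached to their leaves. I will also scan for isolated velocity spikes and note the proportion retained, as I would for any tracking job.

4. I will take v(t) = x(t+1) − x(t) and remove the mean pooled across trajectories. Taking out each one's own mean would add anticorrelation at long lags.

5. From those residuals, I will calculate variance, kurtosis and autocorrelation for the horizontal and vertical components.

My summary will give velocities as image motion in pixels per frame. It will also mention that dropping lost tracks tends to make the variance and kurtosis too low.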